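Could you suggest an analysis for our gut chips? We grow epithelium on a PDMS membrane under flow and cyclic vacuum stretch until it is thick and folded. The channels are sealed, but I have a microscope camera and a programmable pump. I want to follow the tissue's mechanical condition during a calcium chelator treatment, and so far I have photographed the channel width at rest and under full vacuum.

Time the recoil after releasing the vacuum. PDMS dominates the static width, yet mature epithelium can lengthen recovery by roughly half.

Hold 10% stretch until steady, vent abruptly, and film five seconds at ten or more frames per second. After any instant jump, fit strain to ε(t) = ε_rest + A·exp(−t/τ). Repeat during treatment, then after trypsinizing away the cells, with identical pneumatics. Damage should move τ toward that cell-free baseline.

Results vary between labs, so first confirm that untreated chips hold steady and exceed their baselines by more than the scatter.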